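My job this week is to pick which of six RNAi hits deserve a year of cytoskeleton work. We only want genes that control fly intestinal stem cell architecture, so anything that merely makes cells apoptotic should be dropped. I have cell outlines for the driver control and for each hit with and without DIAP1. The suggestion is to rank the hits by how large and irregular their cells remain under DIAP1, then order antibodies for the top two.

That ranking could spend our year on something DIAP1 did. It can enlarge these cells unaided, and irregularity tends to rise with size, so even an apoptosis-driven hit might look promising. Before ordering, I'll image DIAP1-only flies alongside age-matched repeats. A hit earns credit for size only by exceeding them, and otherwise stays unresolved. For shape, I'll compare gut medians of 4π × area/perimeter² among cells of similar area. Priority goes to hits that remain more irregular than DIAP1-only cells and show little improvement when DIAP1 is added.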